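Why do I assume that the strongest setting is safest? I've been reading about nanobodies, small binding proteins that are chemically reduced to expose one site for attaching a lipid. Harsh reduction probably exposes extra sites, so coupling looks excellent while less of the intended product forms.

Then there's dried root in a liquid-nitrogen mill. Running the impactor flat out can produce coarser powder than running it moderately, possibly because its strokes get cut short. These unrelated processes both punish effort beyond a certain point.

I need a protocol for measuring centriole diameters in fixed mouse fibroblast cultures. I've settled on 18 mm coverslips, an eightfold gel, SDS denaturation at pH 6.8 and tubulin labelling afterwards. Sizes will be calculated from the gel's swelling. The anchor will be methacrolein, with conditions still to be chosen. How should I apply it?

This is another step I'd instinctively overdo, and where excess could spoil the product unnoticed. Anchoring time is my reduction strength or milling rate. A nicely swollen gel would reassure me as falsely as efficient coupling does, because long anchoring, probably by overfixing, leaves the centrioles inside lagging. I'd underestimate their size.

The window is an empirical fact: 7–10 minutes in 0.1% methacrolein at 37 °C. Twenty minutes sacrifices about 15% of the diameter, and three hours about a third. I'll time eight minutes as a separate step before gelation, aspirate, and wash three times in PBS for five minutes each. If about 20 end-on rings, compared with their known native diameter, don't match the gel factor, I'll test 3, 7, 10 and 20 minutes.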